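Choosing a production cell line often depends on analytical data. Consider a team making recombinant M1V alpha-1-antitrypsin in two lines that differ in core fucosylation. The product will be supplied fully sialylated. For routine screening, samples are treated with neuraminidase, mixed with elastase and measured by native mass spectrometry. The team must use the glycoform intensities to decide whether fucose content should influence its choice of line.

Base this decision on sialylated material. A simplifying digest can disable a sugar without removing it. Core fucose seems to aid M1V complex formation through the glycan's sialylated ends, so desialylated glycoforms look equivalent and could wrongly suggest that fucose is irrelevant.

Test each line's product before and after digestion, using equal substoichiometric elastase doses and at least three independent experiments. Divide the monofucosylated complex/free ratio by the non-fucosylated one. Accept the digested screen as a substitute only if it reproduces the untreated quotient, and repeat this check for every new protein or variant.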